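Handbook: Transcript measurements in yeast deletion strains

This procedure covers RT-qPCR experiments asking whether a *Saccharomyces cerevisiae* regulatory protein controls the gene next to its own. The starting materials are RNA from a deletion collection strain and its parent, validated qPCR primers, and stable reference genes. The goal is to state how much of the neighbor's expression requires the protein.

1. Map the deletion before calculating fold changes. Align the homology arms of the strain's construction primers to the parent genome, or sequence both cassette junctions. A simple expression ratio cannot distinguish loss of the protein from loss of the neighbor's promoter.
2. Inspect the replaced interval on both strands using current coding, transcription start and binding site annotations. Even an exact open reading frame deletion can remove another gene's control elements.
3. If the neighbor or its control region is affected, record a combined disruption. More RNA preparations would only reproduce the ambiguity.
4. Replace such a strain with a sequenced, narrower deletion that spares those elements. If their limits are unclear, begin one deletion just after the start codon and another farther in. Disagreement warns of a local effect or remaining protein function.
5. Repeat the measurement with the parent, a target deletion to establish background, and an unrelated deletion to control for the marker.
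6. Express the regulator alone from a plasmid. This should restore expression in a clean mutant, but it cannot replace missing promoter DNA.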